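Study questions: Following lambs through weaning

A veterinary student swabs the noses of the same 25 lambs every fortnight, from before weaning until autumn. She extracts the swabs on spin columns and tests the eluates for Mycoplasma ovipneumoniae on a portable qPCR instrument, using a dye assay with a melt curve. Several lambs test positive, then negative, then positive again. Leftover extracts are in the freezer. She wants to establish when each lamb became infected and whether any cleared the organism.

**1. Most people would first retest the negatives with more template. Why might that fail?**

More extract brings more inhibitor. Nasal extracts can suppress qPCR completely despite column purification, so apparent clearance may reflect a dirtier swab. A 1:10 dilution costs about 3.3 cycles but can relieve a much longer delay, sometimes multiplying the positives severalfold.

**2. What should she do with the frozen extracts?**

She should run all of them neat and at 1:10, accepting either well with the correct melt peak. Diluted Cq minus neat Cq should be about 3.3, and clearly lower values indicate inhibition. Counting dilution-only against neat-only positives decides the working dilution and captures the completely suppressed samples. Evidence across instruments and mixes is thin, so if the difference is near 3.3 and nothing is rescued, she should use neat DNA.

**3. Would negatives in both wells establish clearance?**

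They would not, because even diluted nasal extracts can miss most carriers. Her series describes detectable shedding. Future visits should use nasopharyngeal swabs, which give more target, less background DNA and less inhibition.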